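Predictions drift toward the cases on which they were calibrated. A laboratory-adapted bird virus gives abundant viral sequence reads, possibly through higher titer. Use it to decide how many field samples can share a sequencing run, and each may get too few.

Likewise, a watering rule devised for artificial soil can leave earthworms parched in natural soil, whose finer pores withhold more of the water. In each case the reference has lent its own properties to the forecast.

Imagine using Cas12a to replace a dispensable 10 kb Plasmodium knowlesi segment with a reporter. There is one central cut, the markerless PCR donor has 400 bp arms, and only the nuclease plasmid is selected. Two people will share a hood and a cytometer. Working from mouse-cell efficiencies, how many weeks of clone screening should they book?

This timetable rests on another species' success rate, and will reproduce it whether or not it applies. Mouse cells stand where the adapted virus and artificial soil stood. They make poor use of distant arms, so I suspect we would book far too much screening.

With Cas9, this parasite loses editing only gradually over distance, probably because it lacks canonical end joining. Arms 5 kb away give roughly one in seven edited at 400 bp and half at 800 bp. For Cas12a that needs checking. Move to 800 bp arms before adding a guide, measure the reporter-positive fraction after recovery, and then book. A result near half would justify one batch of 8 to 12 clones, while one in seven needs at least twenty.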